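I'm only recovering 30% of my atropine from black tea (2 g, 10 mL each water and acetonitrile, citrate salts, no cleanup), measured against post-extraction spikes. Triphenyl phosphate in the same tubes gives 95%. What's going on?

Your atropine is most likely staying in the water layer. Citrate salts hold the pH around 5 to 5.5, where atropine, with a pKa near 10, is charged. Triphenyl phosphate is neutral and enters acetonitrile regardless, so it can't reveal this loss. Your post-extraction spikes already account for ion suppression.

First, leave out the water so that layer never forms. Shake the dry tea with 10 mL acetonitrile for 30 minutes, add about 1.6 g citrate salt mixture, vortex and centrifuge. Run wet and dry versions in duplicate, shaken equally, each with its own post-extraction spike. A large jump implicates the water. Dry extraction may miss atropine inside plant fragments, so check naturally contaminated or reference tea against the methanol extraction below.

If your tea needs water, replace the citrate mixture with 4 g magnesium sulfate and 1 g sodium chloride. After soaking, add enough ammonia to bring the slurry to about pH 10, measuring it because tea buffers strongly, then immediately add acetonitrile and salts, shake and centrifuge. Atropine hydrolyzes in base, so keep the tubes cool and promptly acidify an aliquot of the upper layer with formic acid.

If recovery stays low, binding to tea solids is the next suspect. Repeat without tea, and good recovery there implicates the matrix. In that case, extract with 20 mL of methanol, water and formic acid (75:25:0.4) for 30 minutes, without salts. Dilute for injection, or use mixed-mode cation exchange SPE if you need more sensitivity.

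Whichever route you choose, add atropine-d3 before extraction so that your internal standard follows the same losses.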